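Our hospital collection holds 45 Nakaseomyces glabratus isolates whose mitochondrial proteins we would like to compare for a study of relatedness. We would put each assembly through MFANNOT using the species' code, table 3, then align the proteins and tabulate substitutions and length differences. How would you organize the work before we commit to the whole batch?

Each predicted protein comes from two operations, choosing the gene's boundaries and translating what lies between them, and MFANNOT's table setting affects both. In budding yeasts, table 3 can yield AUA starts at the wrong position, which would enter your comparison as false length differences. My bet is that the program accepts them because that table counts AUA as methionine.

Take a few isolates and the curated Saccharomyces cerevisiae reference, and run each under tables 3 and 4. Line up the untouched core gene starts against curated homologs, noting offsets of any length in either direction. You want to know whether table 4 exchanges AUA starts for the conserved AUG.

If it does, my first try would be to cut out the coding sequences at the table 4 boundaries and translate them yourself with table 3. Discard the table 4 protein file, which misreads CUN as leucine and AUA as isoleucine. Genes can still come out truncated or greatly extended, so curate those by hand.

Hold the batch until this pilot is done, and use the split procedure for all 45 if it recovers the conserved starts.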